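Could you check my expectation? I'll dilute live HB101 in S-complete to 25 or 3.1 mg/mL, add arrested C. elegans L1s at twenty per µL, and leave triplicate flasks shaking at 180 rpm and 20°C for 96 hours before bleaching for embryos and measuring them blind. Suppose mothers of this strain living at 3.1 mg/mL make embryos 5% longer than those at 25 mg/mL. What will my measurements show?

Let's put food supply beside demand. Twenty larvae per µL is 20,000 per mL. Taking the bacterial concentrations as wet weight, 3.1 mg/mL gives each worm about 0.16 µg, and 25 mg/mL gives it 1.25 µg. An adult roughly 1 mm long and 50 to 60 µm wide weighs about 2 to 3 µg. Allowing for respiration and egg production, we need very roughly 5 to 15 µg of bacteria per worm over 96 hours. The low ration falls short by thirtyfold or more, and even the high one falls short severalfold.

Could the live HB101 grow enough to close that gap? S-complete offers little carbon that E. coli can use, since it cannot ordinarily grow aerobically on citrate and makes poor use of the ethanol added with cholesterol. Recycling worm waste might return a little biomass, but nothing approaching the amount we need.

Now we follow the clock. At 20°C, fed L1s begin laying after roughly 65 to 70 hours. The low flasks should clear within about the first day or two, leaving crowded, starved larvae that arrest or form dauers. The high flasks should last longer, but probably run out in the later larval stages or around adulthood. Any mothers there will be stunted and starving by 96 hours, possibly with internally hatched young.

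So we should not expect to see the 5% difference. Bleaching will probably yield essentially no embryos at 3.1 mg/mL and few, if any, at 25 mg/mL, from mothers that are no longer well fed. To maintain the intended food levels, we should use roughly 10 to 20 worms per mL, a thousandfold fewer, which keeps consumption within about a tenth of the lower ration. We can then increase the volume for embryo yield, track bacterial density, and confirm that both groups are gravid before bleaching.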